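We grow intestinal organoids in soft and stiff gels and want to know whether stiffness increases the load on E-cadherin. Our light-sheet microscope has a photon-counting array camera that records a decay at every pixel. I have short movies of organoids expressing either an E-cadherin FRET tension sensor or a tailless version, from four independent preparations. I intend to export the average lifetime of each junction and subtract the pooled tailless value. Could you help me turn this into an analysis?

Hold off on subtracting until the tailless construct has proved itself in both gels. Losing an anchor usually increases FRET and shortens donor lifetime, but truncation might also change the module's conformation or attachments. Certain nuclear envelope controls in mouse embryos even read longer than their sensors. That evidence is slim and cannot predict your case, so check directly.

1. Measure a donor-only construct. Expect it to have the longest lifetime. It marks zero FRET, allowing E = 1 − τ(sensor)/τ(donor-only), without locating zero force.
2. Confirm that the tailless protein reaches junctions as the sensor does. Then compare mean lifetimes, since their spreads may match even when the sensor works.
3. Keep the tailless readings separate by gel. They should agree. If both constructs shift together, suspect an artefact, which pooling would hide.
4. Perturb the intact sensor. Rho-kinase inhibition should lower its lifetime relative to vehicle. Also stretch the organoids and examine both mean and variance, because stretch may only broaden the distribution.

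Base all of this on refitted decays. Your camera collects autofluorescence just as a scanning microscope does, so an exported average could differ between gels without any change in force.

1. Sum each field and use Poisson maximum likelihood to fit A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with the camera's measured response. Drop to one exponential if the data do not support two.
2. Segment junctions and combine their photons across frames, sacrificing rapid fluctuations.
3. Hold the response and τauto at the field's values while fitting A, B and τsignal per junction. Carry forward only τsignal, treating the fast term as probable autofluorescence.
4. Try successive window end points under a single automatic goodness-of-fit rule, cutting before late background inflates the lifetime.

Finally, report relative tension as the same sensor in stiff versus soft gel, with preparations as replicates. Tailless can be your baseline if it localises correctly, stays stable, reads shorter, and inhibition moves the sensor at least partway towards it.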